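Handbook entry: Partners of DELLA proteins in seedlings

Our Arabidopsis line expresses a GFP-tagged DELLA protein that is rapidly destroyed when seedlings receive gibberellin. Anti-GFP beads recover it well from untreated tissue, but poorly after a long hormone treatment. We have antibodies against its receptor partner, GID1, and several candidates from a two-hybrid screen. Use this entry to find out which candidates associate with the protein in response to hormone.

Most people would first soak every sample in MG-132 to save the bait. However, the drug can reduce binding of one real partner while strengthening the bait and positive control bands. Evidence is limited and comes from mammalian cells, so check it in seedlings as described below.

1. Run a drug-free gibberellin time course, blotting precipitates for bait and partners. This locates an early window in which complexes exist and bait remains.
2. Harvest mock-treated and hormone-treated seedlings in that window without MG-132. Dosing both groups could suppress the very difference you want.
3. Pool more seedlings if bait is scarce, because this raises yield without altering the cells.
4. Extract cold with protease inhibitors, including hormone-treated untagged seedlings to reveal nonspecific binding.
5. Divide background-subtracted partner signal by precipitated bait signal to allow for degradation. Confirm that GID1 rises with hormone.
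6. If material permits, add both treatments with MG-132 in parallel, since some partners benefit. Always make this comparison before discarding a candidate tested only with the drug.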